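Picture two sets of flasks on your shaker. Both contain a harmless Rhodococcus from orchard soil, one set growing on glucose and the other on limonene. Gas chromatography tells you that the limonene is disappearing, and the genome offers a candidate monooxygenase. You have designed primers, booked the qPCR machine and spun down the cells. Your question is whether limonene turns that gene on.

Now, how will you get the RNA out? Most of you will think of the waxy coat and reach for steel beads. Usually that buys you an empty lane or a smear.

Use lysozyme, and use a lot. Write this down: forty milligrams per millilitre, thirty-seven degrees, one hour, no detergent. You need a hundred microlitres for about ten milligrams of drained cells. Why so much? Perhaps negatively charged polymers around the cell soak up the positively charged enzyme, so only an excess reaches the wall. That explanation is untested.

Next, add the lysis buffer from a silica kit and run the column. You can expect intact RNA almost every time. Swap in TRIzol and you should expect to lose that advantage.

Finish with DNase, and include controls without reverse transcriptase. The evidence across kits is thin, so check yours by looking for sharp 23S and 16S bands. And remember that transcripts could change during that warm hour. Before believing a subtle response, compare it with cells stabilized at harvest.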